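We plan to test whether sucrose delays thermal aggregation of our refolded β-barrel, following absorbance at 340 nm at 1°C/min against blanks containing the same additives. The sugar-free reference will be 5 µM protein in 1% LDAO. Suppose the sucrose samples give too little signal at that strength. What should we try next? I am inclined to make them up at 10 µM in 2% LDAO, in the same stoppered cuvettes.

Background from the sugar is the obvious concern, but your blanks will subtract it. I would think harder about comparing two mixtures that have the same proportions and different strengths. When one ingredient promotes a process and another restrains it, doubling both leaves the outcome unchanged only if their effects happen to be equal.

Here protein promotes aggregation and detergent restrains it. For a barrel in LDAO the detergent tends to win, probably because extra micelles keep partly unfolded molecules apart, though the evidence is narrow. Your stronger samples would therefore be expected to cloud later even if sucrose did nothing, and the sugar would get the credit.

Matching the detergent-to-protein ratio does not make these scans comparable. Your next experiment should be two sugar-free series, one from 5 to 25 µM protein at 1% LDAO, and one from 0.5% to 4% LDAO at your present ratio. Check folding and oligomers before heating. Expect the midpoint to fall along the first and rise along the second, roughly linearly up to 2%. Choose the lowest protein concentration that gives enough signal, good folding and a finished transition within the linear range. Then scan with and without sucrose at exactly that protein concentration, detergent concentration and heating rate.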